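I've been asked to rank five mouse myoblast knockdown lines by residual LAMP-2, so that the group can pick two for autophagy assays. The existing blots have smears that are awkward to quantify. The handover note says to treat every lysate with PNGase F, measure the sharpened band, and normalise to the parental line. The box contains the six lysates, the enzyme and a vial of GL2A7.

That plan could make every line look fully depleted, even the parent, because GL2A7 will probably stop recognising LAMP-2 once it is digested. I can't rank blank lanes.

I'll use GL2A7 on undigested lysates, integrate each whole smear within the linear range, and normalise to total protein and then to the parent. If we want sharp core bands, I need an antibody validated on deglycosylated LAMP-2, perhaps against the appropriate isoform's tail. Labs report mixed results on this signal loss, so I'll check digested parental lysate against an enzyme-free mock.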